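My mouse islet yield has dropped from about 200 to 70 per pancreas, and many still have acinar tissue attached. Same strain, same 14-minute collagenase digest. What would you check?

I'd check the collagenase first, because low yield with attached acinar tissue suggests underdigestion. Activity varies between lots and falls with storage and thawing, so 14 minutes may no longer be enough. Make it fresh, match activity units if the lot has changed, and confirm that your HBSS contains calcium, which the enzyme needs.

Next comes inflation. About 2 to 3 mL through the bile duct should fill the pancreas right to the splenic tail. If the duodenum fills instead, reposition the clamp over the ampulla. Also put a thermometer in the bath to confirm 37°C, and check whether someone new is doing the shaking, since gentler handling leaves acinar tissue attached.

To tell these apart, digest three well-inflated pancreases with fresh enzyme for 14, 17 and 20 minutes, stop with cold HBSS containing 10% serum, and shake identically. Look at each before purification. You want a fine, sandy suspension with smooth, free islets. Recovery at 14 minutes points to the old stock or poor inflation, while improvement only at longer times suggests a weaker lot. Ragged, fragmented islets mean you've gone too far. If all three stay chunky, try another lot.

Keep the strainer contents and any gradient pellet, and stain a little with dithizone, which turns islets red. Islets with acinar tissue attached tend to sink, so you may be able to handpick many of your missing ones there.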